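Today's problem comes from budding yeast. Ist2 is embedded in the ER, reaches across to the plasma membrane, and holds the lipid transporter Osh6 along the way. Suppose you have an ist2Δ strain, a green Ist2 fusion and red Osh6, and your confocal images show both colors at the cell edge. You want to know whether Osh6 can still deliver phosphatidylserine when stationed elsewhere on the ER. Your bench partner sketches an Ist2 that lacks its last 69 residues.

That sketch assumes that a tether released at one end will spread over its remaining membrane. Ist2 tends instead to mislocalize and form what look like aggregates, even from its own promoter. The tail expressed alone also behaves badly, giving faint, sometimes punctate fluorescence. The long disordered linker seems to need holding at both ends. A transport defect could therefore mean that you have lost working protein, and choosing faint transformants is no dependable cure.

So first, decide what you are asking. To test the native anchor, swap it for another, such as a prenylation anchor. That restores good behavior, but it also restores tethering, so Osh6 stays at contacts.

Second, to move Osh6, transplant only its binding region, residues 704–761, onto a reliable ER resident, facing the cytosol. This is an untested proposal. Build several versions, and keep the truncation only for comparison.

Third, leave room. A linker consisting of the binding region alone makes Ist2 more punctate and impairs transport. Allow about 23–40 extra residues on the ER side. Extra length is tolerated when both ends are attached.

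Fourth, image every version beside full-length Ist2 and organelle markers. Stay in the null strain, since native Ist2 could hide defects by dimerizing with your construct. Peripheral patches overlapping a tricalbin are contacts, whereas general ER includes a nuclear ring. If weak signal or stray dots recur across transformants, redesign.

Fifth, look at Osh6 itself. A correctly placed protein can recruit poorly when the site is too near the ER membrane. Include a binding-site mutant, because some Osh6 is always cytosolic.

Sixth, test function with a phosphatidylserine reporter and with growth of ist2Δ psd1Δ cells without ethanolamine.

Remember that this rests on one tether, that aggregation is inferred from images, and that labs' results are mixed. Check how your own construct behaves before relying on it.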